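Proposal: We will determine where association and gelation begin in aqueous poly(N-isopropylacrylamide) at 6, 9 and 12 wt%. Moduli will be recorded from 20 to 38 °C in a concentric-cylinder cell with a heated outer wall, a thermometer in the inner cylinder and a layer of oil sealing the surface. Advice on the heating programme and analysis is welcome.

Review: Evaporation is the customary objection, but the oil seal answers it. My concern is that heat reaches the specimen and the thermometer at different points along its path. During any continuous warming, whichever responds later is the cooler, and the gap widens with speed.

Here the later one could be the thermometer, which is warmed through the solution. A brisk programme would then place all three onsets too low, and a correction for the expected sample lag would make them worse. Fast ramps can indeed read low in such cells, although not every laboratory finds this, and sensor delay is only a plausible explanation.

Please let a rate series choose the programme. Run 0.2, 0.5, 1 and 2 °C/min, reloading each time because associations dissolve slowly, and compare the display with an immersed thermocouple. Adopt a rate from the slow plateau, where the onset no longer moves. Start at 5 rad/s and confirm that the onset holds over 1–30 rad/s. List the G′ upturn as a pre-gel onset, which can precede both gelation and clouding. Determine gelation separately, as the temperature at which isothermal sweeps give a frequency-independent tan δ.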